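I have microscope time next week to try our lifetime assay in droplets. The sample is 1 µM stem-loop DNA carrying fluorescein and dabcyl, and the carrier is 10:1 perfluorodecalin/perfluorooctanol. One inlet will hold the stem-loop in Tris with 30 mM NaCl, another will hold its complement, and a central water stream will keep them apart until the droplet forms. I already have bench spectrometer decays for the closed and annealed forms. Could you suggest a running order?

Remake all three aqueous feeds before you go, using 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. That includes replacing the water stream, which would dilute your already low salt. Under low-salt conditions, these droplets can change a stem-loop's decay in a way that your spectrometer would never reveal.

Next, repeat your two bench references in the new buffer.

Spend the first microscope session on the closed and fully annealed forms separately. Look for agreement with the bench to roughly 0.03 in amplitude fractions, 10–20% in stem-loop lifetimes and 3% in the duplex lifetime. Read each sample at several points down the channel, because any drift would later look like a reaction.

Should a mismatch remain, step the NaCl upward on both instruments. Support for 150 mM is limited to one construct and formulation, so it is only your first setting. If extra salt fails, test a surfactant that passivates the interface better and repeat the controls.

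Start mixing the strands once the two instruments agree.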